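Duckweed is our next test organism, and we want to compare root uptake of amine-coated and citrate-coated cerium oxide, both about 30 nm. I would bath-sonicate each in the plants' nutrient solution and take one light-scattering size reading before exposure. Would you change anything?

Compare vortexed and sonicated halves of each fresh suspension by light scattering immediately after mixing, with nutrient solution blanks treated likewise. Cup-horn sonication clumps Magsphere's 50 nm aminated polystyrene in RPMI 1640 with 5% fetal bovine serum while sparing its plain and carboxylated beads. Your ceria and bath might behave differently, but similar selective clumping would masquerade as a coating effect on uptake. Look for one narrow main peak near the particle size. For each coating, retain sonication if it improves dispersion, and choose vortexing if that does equally well.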